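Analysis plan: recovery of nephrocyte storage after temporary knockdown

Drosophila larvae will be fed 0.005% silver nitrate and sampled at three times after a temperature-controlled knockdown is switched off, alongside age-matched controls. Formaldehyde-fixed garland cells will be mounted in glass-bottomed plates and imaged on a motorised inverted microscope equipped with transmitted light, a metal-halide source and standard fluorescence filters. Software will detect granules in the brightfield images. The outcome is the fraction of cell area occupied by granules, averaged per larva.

Acquisition will include an identical UV development of every field. Silver inclusions can be too faintly yellow for a threshold to detect, and brief UV renders them permanently brown. Without this step, stored silver could be scored as absent. With uneven exposure, light history could be mistaken for recovery.

Cell finding and autofocus will use transmitted light only. At each position, the script will select the DAPI filter, open the shutter for the set time, close it and acquire a brightfield stack. No cluster will be skipped for appearing empty. Illuminated areas will not overlap, and the objective, source intensity and field diaphragm will remain fixed.

About 10 seconds works with a 100 W mercury lamp, but that is not established for our source. We will image spare silver-fed controls after 0, 5, 10, 20 and 40 cumulative seconds and use the earliest time at which darkening levels off.

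Camera settings and the threshold will be chosen on developed controls and checked against equally irradiated silver-free cells. Granule darkness will not be converted to silver content.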